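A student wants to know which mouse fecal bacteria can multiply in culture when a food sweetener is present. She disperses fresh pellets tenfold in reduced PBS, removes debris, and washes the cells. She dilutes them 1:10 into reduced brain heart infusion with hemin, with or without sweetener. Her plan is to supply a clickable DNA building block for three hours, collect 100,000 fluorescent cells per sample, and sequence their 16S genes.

**1. What is the usual approach, and when does it fail?**

The usual approach is to add EdU to the prepared suspension and sort whatever labels. Its flaw is the assumption that the liquid permits replication. Tenfold-diluted fecal supernatant on its own produces virtually no positives and needs an equal volume of reduced broth. This student's cells, however, are already in reduced BHI. The tenfold buffer dilution was only a preparation step, so her plan needs no change of medium.

**2. How should she carry it out?**

She incubates anaerobically with 20 µM EdU at 37°C for three hours, including a tube without EdU for each condition. She fixes all samples in 40% ethanol, clicks them with 5 µM far-red azide, washes them, and counterstains with SYBR Green.

Next, she divides positive events by all DNA-stained cells and subtracts the corresponding no-EdU fraction. She measures this before reserving the instrument because it varies among mouse cohorts. Sorting time equals the target count divided by the product of labeled fraction, event rate and recovery. If, for illustration, the fraction were 0.05, the rate 2,000 events per second and the recovery 0.5, then 100,000 cells would take 2,000 seconds, or about 33 minutes.

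Finally, she sequences the starting community, each whole incubated community, each positive fraction and the sheath fluid.

**3. How should she read the sequences?**

She judges each positive fraction against its own incubated community, since incubation and handling alter composition, and uses the sheath fluid to spot contaminants. She then compares the two conditions. The result shows replication potential in broth, which is what she asked about. It favors abundant, fast growers, and some bacteria grow without labeling. Before interpreting a missing taxon, she should confirm that a growing isolate of it can incorporate EdU.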